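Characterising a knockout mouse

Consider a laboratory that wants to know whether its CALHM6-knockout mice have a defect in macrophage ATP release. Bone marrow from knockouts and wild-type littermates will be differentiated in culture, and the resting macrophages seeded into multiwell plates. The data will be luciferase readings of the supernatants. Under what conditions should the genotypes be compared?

Compare them during prolonged stimulation. Brief calcium removal, which works for CALHM1, reveals no release dependent on mouse CALHM6, for reasons still unknown, so it cannot exclude a defect.

Leave both genotypes for three hours in calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which slows ATP breakdown. Control wells of each receive only the inhibitor. Measure the accumulated ATP, and compare LDH to catch gross differences in lysis. Take the wild-type rise minus the knockout rise as the CALHM6-dependent release.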